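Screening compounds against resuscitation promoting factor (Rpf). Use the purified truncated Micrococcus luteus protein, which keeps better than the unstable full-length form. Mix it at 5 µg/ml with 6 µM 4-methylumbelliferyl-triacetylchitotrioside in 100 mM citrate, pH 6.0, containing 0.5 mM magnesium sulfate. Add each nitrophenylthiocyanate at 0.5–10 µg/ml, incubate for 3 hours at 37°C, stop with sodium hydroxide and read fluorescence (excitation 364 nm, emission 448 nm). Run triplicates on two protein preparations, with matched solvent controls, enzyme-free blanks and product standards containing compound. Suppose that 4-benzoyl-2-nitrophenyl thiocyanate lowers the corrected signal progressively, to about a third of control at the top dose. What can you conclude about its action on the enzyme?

This kind of assay was built around lysozymes and chitinases, and it relies on an enzyme that stays folded for hours and accounts for the hydrolysis you see. Rpf has a lysozyme-like fold but much weaker activity, so both assumptions deserve a look.

The main possibility is that the compound unfolds the protein. However, the marked instability belongs to the full-length form, and you are using the more durable truncation, with a compact, disulfide-stabilised catalytic domain, in mild buffer. Your top dose is roughly 35 µM, far below the concentrations at which general denaturants work. That is still roughly a hundredfold excess over protein, so binding with a conformational change, covalent reaction or adsorption to compound aggregates remains possible. Thiocyanates react most readily with free thiols, though, and the conserved cysteines should be paired. To explain your result, wholesale damage would have to remove about two thirds of the activity beyond any loss in the solvent control, and nothing here particularly points to that.

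Weak activity also makes the signal vulnerable to background and optical interference, especially as a nitroaromatic may absorb near 364 nm or become coloured in alkali. Your enzyme-free blanks cover spontaneous hydrolysis, and your compound-containing product standards correct for absorption and quenching, so these should not explain the corrected decline.

You can conclude that the compound inhibits hydrolysis of this substrate by truncated Rpf in a dose-dependent way, by about two thirds at 10 µg/ml, with half inhibition falling within the tested range under these three-hour conditions. The experiment does not establish the binding site, reversibility or selectivity, nor an effect on resuscitation. If you later want to claim reversible binding to the folded enzyme, recovery of activity after compound removal and circular dichroism would be the useful next steps.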